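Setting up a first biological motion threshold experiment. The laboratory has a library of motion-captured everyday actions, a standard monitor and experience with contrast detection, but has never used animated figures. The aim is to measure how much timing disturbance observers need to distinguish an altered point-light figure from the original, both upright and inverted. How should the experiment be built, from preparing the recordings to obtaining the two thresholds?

I would use a two-interval task with phase scrambling, which shifts each dot in time while preserving its trajectory.

- Choose about ten actions, reduce each to 13 joints, fill gaps and resample to the monitor's refresh rate. Remove overall travel and keep spare recording at both ends, since wrapping a nonrepeating action creates jumps.
- In PsychoPy or Psychtoolbox, draw figures about 6 degrees tall with 0.15 degree dots. Invert them by flipping about their centre.
- Give each dot a fresh random time offset on each trial, so that joints within each limb fall out of step. Shifting whole limbs can erase the inversion cost, probably because both figures still look human and suffer equally from inversion. The standard deviation of the offsets, in milliseconds, is your stimulus level.
- Show original and altered versions in the same orientation for one second each, in random order and 500 ms apart, and ask which was natural. Jitter the starting frame and position to discourage snapshot matching.
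- After 30 easy practice trials per orientation with feedback, run two interleaved three-down, one-up staircases of 80 trials per orientation, in counterbalanced blocks. Start near 200 ms, with 0.1 log unit steps.

Fit a Weibull function for each orientation, as for contrast, and compare the 79% points as an inverted-to-upright ratio. Expect roughly two, though your displays may differ. Pilot on three or four people to check this and set the range. If the actions differ greatly in difficulty, use six or seven constant levels balanced across actions instead.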